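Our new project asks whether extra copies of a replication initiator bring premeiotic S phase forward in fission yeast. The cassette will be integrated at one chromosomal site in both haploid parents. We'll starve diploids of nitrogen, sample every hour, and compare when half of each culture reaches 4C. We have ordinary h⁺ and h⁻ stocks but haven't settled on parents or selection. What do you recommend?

Cell-to-cell variation in plasmid copy number is the familiar worry with extra copies, but integration removes it.

A halfway time, however, depends on what makes up the whole. Unresponsive members delay a population's midpoint, and false positives advance it, even if the responding cells keep exactly the same pace.

You would get both by crossing your stocks and selecting for ade6 complementation. Such diploids include cells expressing a single mating type, which should never leave 2C, and mated or clumped cells, which can pass for replicated ones. The likely explanation is that mat1 still switches. A culture with fewer idle cells would then seem to replicate early.

Integrate your cassette into mat1-P H1Δ17 and mat1-M H1Δ17 parents instead, since that deletion blocks switching. Have a different resistance marker linked to each mat1 allele, mate the parents, and select with both antibiotics the next day. Prepare the control diploid likewise. Starve cultures grown from fresh colonies, and exclude clumps before calculating midpoints, expecting to keep roughly 70–95% of cells.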